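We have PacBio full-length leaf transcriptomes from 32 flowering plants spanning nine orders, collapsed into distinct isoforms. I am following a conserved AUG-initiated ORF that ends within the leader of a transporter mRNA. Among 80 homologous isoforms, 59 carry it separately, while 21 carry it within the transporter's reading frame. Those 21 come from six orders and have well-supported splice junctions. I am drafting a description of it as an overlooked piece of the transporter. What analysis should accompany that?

Hold off on that description. Your reads support the existence of joined isoforms, but genuine regulatory uORFs can also be joined in around a quarter of homologous transcripts, across distant plants. Better sequencing does not tell you what the separate form does.

1. Verify the counts. Search your isoforms with the uORF using tBLASTx, allowing E-values up to 2000 because the query is short. Retain transcripts whose largest ORF also matches the transporter in frame at an E-value below 0.1.
2. Score a transcript as fused when the uORF match falls inside that largest ORF, in any frame. Score the rest as separate. With at least ten transcripts, calculate fused / (fused + separate). You currently have 21/80, or 0.26.
3. Calibrate, which matters most here. In plant RefSeq data, setting aside values of 0.3 or more preserves known peptide-dependent regulators. Deep long-read sequencing may recover more rare isoforms, so run known regulators, including the S-adenosylmethionine decarboxylase uORF, through your own pipeline. Make sure your cutoff retains them.
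4. Confirm conservation of the same peptide region in at least three orders. Using one sequence per order, look for median pairwise Ka/Ks below 0.5. This supports constraint, although a transporter segment could show that too.
5. Check protein databases and annotated splice variants. With fusions in six orders, report a passing candidate as ambiguous and worth testing.
6. Build reporters with the native leader and a mutant frameshifted through the conserved region, restoring the frame before the stop. Divide activity by that of a co-transfected control, then by normalized reporter mRNA. Higher mutant translation supports sequence-dependent repression. No difference is inconclusive, since a metabolite or particular condition may be needed.

The cutoff has no measured error rates, and support near it rests on one family. Your sequence could also serve both roles in different isoforms.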